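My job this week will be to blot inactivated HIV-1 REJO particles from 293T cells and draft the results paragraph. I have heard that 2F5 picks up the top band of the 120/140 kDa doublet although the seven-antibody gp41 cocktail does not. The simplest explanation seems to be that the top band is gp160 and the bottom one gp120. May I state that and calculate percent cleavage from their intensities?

I can count on the staining pattern in this system. The cocktail shows plenty of free gp41 and no doublet, while 2F5 also gives a weak top band. My explanation is likely but unproven, so I can't state it as fact or calculate from it. A little precursor running with a gp120 glycoform could look the same and mean a very different percentage. I'll run the parallel 2F5 blot at 2 µg/ml, write that the top band probably includes uncleaved gp160, and omit the cleavage figure.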